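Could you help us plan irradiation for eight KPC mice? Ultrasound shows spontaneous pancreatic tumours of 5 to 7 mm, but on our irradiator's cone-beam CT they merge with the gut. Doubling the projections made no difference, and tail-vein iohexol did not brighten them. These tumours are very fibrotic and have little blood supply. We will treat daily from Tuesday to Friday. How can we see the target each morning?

Give Fenestra LC intravenously on Monday, about 24 hours before the first scan, starting from the supplier's dose. Although sold for liver imaging, it slowly accumulates in spontaneous KPC tumours despite their fibrosis. Iohexol clears within minutes, so its failure does not rule out delayed uptake. Even Fenestra LC shows mainly vessels at one hour.

On Tuesday, scan at around 60 kV and 0.8 mA with 1440 projections, which delivers roughly 6 cGy. Look for a patchy mass, in places as bright as liver and elsewhere as dim as kidney. Separate it from liver and spleen by shape and position, and include the dim patches in your contour.

One dose can last at least six days, so check what remains each morning before considering another. Expect the border to become the brightest part with time.

The evidence is limited and qualitative, with no established Hounsfield cutoff. Before treating the cohort, confirm in a few mice that the enhanced mass lies where ultrasound places the tumour.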